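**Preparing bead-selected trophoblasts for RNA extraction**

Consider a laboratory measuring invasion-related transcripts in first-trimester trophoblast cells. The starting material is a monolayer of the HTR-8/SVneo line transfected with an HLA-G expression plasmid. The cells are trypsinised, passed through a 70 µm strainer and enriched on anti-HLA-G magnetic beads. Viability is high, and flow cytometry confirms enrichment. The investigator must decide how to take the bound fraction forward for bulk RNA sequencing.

Wash the whole bound fraction and lyse it as usual. Pellet at 300 × g for 5 minutes at 4°C, rinse with 1 mL of cold PBS, pellet again and add lysis buffer.

Additional separation by size is needed when the input is digested villi, whose syncytial covering sheds large, multinucleated, weakly HLA-G-positive fragments that accompany the selected cells. Here the input is a mononucleated cell line grown on plastic. There is no villous covering to break up, and picking through the eluate would only cost time and cells.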